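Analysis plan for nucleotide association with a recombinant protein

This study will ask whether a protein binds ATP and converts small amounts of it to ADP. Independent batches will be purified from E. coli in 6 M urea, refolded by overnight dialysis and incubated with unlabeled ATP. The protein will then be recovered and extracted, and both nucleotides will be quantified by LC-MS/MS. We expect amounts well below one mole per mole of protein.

The primary comparison will be between ATP-treated protein and identically handled protein from the same batch given no ATP. Refolded Synechocystis PspA can yield both nucleotides without ATP treatment, so we will not presume a zero baseline for our protein. ATP-only blanks will measure spontaneous hydrolysis, but cannot register material introduced with the protein.

Beforehand, replicate extracts of buffer and of two amounts of untreated protein will be made with fresh reagents. They will follow a clean solvent injection and precede all standards and treated samples. We will then spike them to verify trace detection, repeating with better sensitivity if necessary. Further buffer blanks will be extracted and injected among the treated samples. Signal in any solvent or buffer blank will trigger decontamination and a repeat.

Batches with no detectable background will go uncorrected. Signal above the blanks that scales with protein will be assigned to the preparation, without inferring its origin. Where it affects the result, our first approach will be to subtract untreated from treated content, per mole of protein. Because this omits replacement of previously bound nucleotide, we will report it as net gain.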